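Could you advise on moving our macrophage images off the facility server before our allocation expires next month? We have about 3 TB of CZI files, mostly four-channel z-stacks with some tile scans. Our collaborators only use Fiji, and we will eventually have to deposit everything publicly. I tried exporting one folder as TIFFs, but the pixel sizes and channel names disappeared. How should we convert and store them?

Keep the CZIs as your masters. Fiji opens them through Bio-Formats with metadata intact, and the BioImage Archive accepts them, so you may not need to convert anything.

1. Copy everything now to backed-up institutional storage and a second location, using rsync or Globus. Verify checksums before deleting anything.
2. Have collaborators use the Bio-Formats Importer, with virtual stacks for large files.
3. Where conversion is needed, use bfconvert to make losslessly compressed OME-TIFFs, which retain pixel sizes and channel names. Enable BigTIFF above 4 GB.
4. Test one z-stack and one tile scan first, checking calibration, channels and tile positions. For huge mosaics, consider OME-Zarr via bioformats2raw.

Record each file's sample, treatment and stains in a spreadsheet now, as you'll need those for deposition.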